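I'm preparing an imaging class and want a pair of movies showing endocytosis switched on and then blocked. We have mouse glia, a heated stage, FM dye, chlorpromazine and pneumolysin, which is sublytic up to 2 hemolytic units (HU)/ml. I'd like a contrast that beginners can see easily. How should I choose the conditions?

Your second movie puts two membrane-active agents on the same cells. Stresses that are harmless separately can be injurious together, and an injured cell may brighten for reasons of its own.

Choosing the strongest sublytic dose could thus show your class a blocker that seems useless. In glia, chlorpromazine inhibits pneumolysin-induced uptake at around 1 HU/ml, but at higher doses it increases cytotoxicity and stops inhibiting. Dye leakage or membrane repair may be responsible, and the threshold in your culture could differ.

Before filming, try 0.25, 0.5, 1 and 2 HU/ml, each with and without chlorpromazine, alongside vehicle and drug alone. Score propidium iodide entry in all dishes over the length of a movie. Film at a dose that visibly stimulates uptake while permeabilization stays below about 5% and is no higher with the drug. If none qualifies, try dynasore under the same checks.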